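When does "no difference" mean that the test asked too little? I've been reading that stimulating spinal astrocytes makes male rats oversensitive to touch if they are dosed awake, but can fail if they are dosed anesthetized. The effect probably needs concurrent sensation from moving about.

Then there is the fungus Trichoderma, whose better-secreting variants can be indistinguishable from the parent when newly germinated. Days of induction reveal them, probably by putting their protein-processing machinery under pressure. Both effects depend on something that the convenient experiment leaves out.

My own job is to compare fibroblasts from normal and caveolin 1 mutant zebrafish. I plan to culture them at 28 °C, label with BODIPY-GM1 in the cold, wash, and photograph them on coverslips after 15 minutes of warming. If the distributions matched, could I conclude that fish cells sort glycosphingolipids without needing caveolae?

My cells would be like the young fungus, inspected before any burden builds up. A match would cover early trafficking only, and I might invent a species difference. Mouse knockout fibroblasts can also match at 15 minutes, probably because other routes dominate, yet missort lipid to lysosomes after prolonged loading. Even those findings vary between labs, so for fish this is a suspicion to test.

I'll start from the mouse schedule of 5 µM probe for 3 hours and a 1-hour chase, using 28 °C instead of 37 °C. I'll measure lysosomal signal, vary dose and duration separately, and keep brief labelling as the control that should match.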